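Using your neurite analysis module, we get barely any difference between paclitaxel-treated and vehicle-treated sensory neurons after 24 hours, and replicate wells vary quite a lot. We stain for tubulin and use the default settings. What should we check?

Check the segmentation overlays first, because default settings often miss thin neurites or trace beaded, degenerating ones as intact. I can't see your images or which module version you use, so compare the masks with the raw images for a few vehicle and high-dose wells. If you can see damage that the numbers miss, fix the analysis. If the images look alike, change the experiment.

For the analysis, confirm the pixel calibration, set the cell body size to suit large sensory somata, and lower the neurite threshold until fine processes are traced without picking up background. Reduce any gap bridging, then use identical settings throughout. Paclitaxel bundles microtubules and can brighten tubulin staining, making treated neurites easier to detect and hiding their loss. Use beta-III tubulin, since general tubulin antibodies also label glia, and normalise to neuronal cell bodies instead of all nuclei. Hand tracing about ten fields gives you a useful benchmark.

If the cultures look alike, 24 hours may simply be too early. In an established network, paclitaxel often causes distal swelling and stalled growth before much length is lost. Run roughly 1 nM to 1 µM at 24, 48 and 72 hours, with matched DMSO at 0.1% or less. For a 24-hour assay, add it a few hours after plating so that you measure inhibition of outgrowth. Include vincristine at around 100 nM as a positive control. If that works and paclitaxel doesn't, try fresh stock and check for precipitation.

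The variation between wells most likely comes from uneven plating, clumping or neurites lifting during washes. Plot results by plate position to spot edge effects, mix the suspension often, and plate sparsely enough to resolve individual processes. Fix by adding an equal volume of 8% paraformaldehyde to the medium, and never aspirate wells dry. Use four to six wells per condition with about nine fields each, and repeat in three independent cultures.

If the network remains too dense to trace, measure a fragmentation index, or use spot cultures and measure radial outgrowth.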